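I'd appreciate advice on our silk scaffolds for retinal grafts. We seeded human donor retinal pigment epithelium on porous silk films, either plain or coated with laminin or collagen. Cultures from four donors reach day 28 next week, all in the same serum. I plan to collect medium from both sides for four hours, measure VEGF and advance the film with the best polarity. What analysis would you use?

Make BEST1 localization your deciding measurement. A four-hour VEGF ratio may favor plain films because coated supports can mask basal secretion by polarized cells. Whether silk behaves this way is uncertain, so compare both readouts.

1. After collecting medium, fix and cross-section each film, then stain BEST1.
2. Normalize each side's summed signal to its stained area.
3. Take the basolateral:apical quotient, which should exceed one.
4. Advance the film with the highest average across donors, even when VEGF points elsewhere. Settle differences within donor scatter by resistance, morphology and culture success.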